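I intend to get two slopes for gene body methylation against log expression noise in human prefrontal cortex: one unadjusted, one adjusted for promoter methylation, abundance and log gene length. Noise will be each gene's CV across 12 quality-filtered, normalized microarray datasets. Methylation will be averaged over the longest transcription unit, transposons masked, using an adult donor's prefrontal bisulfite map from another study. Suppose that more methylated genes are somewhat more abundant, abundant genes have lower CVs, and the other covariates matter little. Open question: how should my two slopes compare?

I start with the path through abundance. More methylated genes are more abundant, and abundant genes have lower CVs, so the unadjusted slope picks up a negative contribution even if methylation has no association of its own. With the other covariates mattering little, the unadjusted slope is approximately the adjusted slope plus the product of two others: abundance on methylation, which is positive, and log CV on abundance, which is negative.

I wonder whether borrowing one donor's map could upset this. People differ in methylation, but my regression compares genes, and averaging over a whole transcription unit smooths out most local differences between individuals. Adult cortical maps should rank genes very similarly. Another donor would have to reorder them substantially to change the comparison, so I expect only small numerical shifts.

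Then I consider what the processing does besides its intended job. Bisulfite leaves hydroxymethylcytosine reading as methylcytosine, and that mark is plentiful in the bodies of active cortical genes. It could supply part of the link with abundance, so my predictor is really the two marks combined. Masking transposons also removes heavily methylated sequence, changing the averages and leaving some genes with fewer sites. Both affect what a unit of methylation means, but the same values enter both fits, so neither should reverse the shift on adjustment.

I therefore expect the unadjusted slope to be the more negative, with adjustment moving it upward by roughly the abundance contribution. If methylation has its own association with steadier expression, the adjusted slope will stay negative but be shallower. If abundance explains everything, it will be near zero, and an underlying positive association would make it positive. My assumptions fix the direction of the shift but leave the final sign open, and I would report the adjusted slope as the association among otherwise comparable genes.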